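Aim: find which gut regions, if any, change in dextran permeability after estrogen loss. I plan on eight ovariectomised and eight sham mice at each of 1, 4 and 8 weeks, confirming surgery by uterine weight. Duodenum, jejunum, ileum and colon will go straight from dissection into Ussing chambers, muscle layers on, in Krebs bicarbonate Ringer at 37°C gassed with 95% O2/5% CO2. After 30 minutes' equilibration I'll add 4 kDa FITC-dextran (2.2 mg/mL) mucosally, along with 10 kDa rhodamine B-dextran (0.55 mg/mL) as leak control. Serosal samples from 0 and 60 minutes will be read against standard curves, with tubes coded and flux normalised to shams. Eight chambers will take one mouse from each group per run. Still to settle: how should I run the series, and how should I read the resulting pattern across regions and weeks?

FITC-dextran crosses mainly between epithelial cells, so its flux reflects the barrier while the tissue remains healthy. Could deterioration dominate instead? Promptly mounted mouse gut in oxygenated Ringer generally lasts roughly two hours, and this assay takes 90 minutes. Both groups share any modest decline, and gross damage would show as a surge in rhodamine dextran, so the timing is sound.

I will run 24 pairs, eight per time point, with all four regions from both mice in each run. I will stagger surgeries to keep intervals exact, alternate dissection order and chamber positions, and sample fixed anatomical sites. Exclusion limits for leaks and uterine weight will be set before decoding.

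I will analyse log flux by surgery, region and week, with mouse and run as random effects, reporting ratios to matched shams with multiplicity-adjusted intervals. A ratio above one means increased permeability in that region. An early rise that fades suggests adaptation, while persistence through week eight indicates a sustained defect. Interaction tests will establish whether regions or weeks really differ.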